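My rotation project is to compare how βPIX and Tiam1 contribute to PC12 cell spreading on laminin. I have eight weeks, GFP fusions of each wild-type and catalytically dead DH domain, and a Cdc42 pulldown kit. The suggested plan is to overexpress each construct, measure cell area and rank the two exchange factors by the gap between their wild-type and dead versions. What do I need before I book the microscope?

Each area I measure will come from a cell containing its own exchange factors plus a large supply of fragment. That fragment can act through catalysis or through binding, and the mutation need not remove binding. Subtracting dead from wild-type cancels anything they both do, so a small gap could conceal two large effects.

This matters in PC12 cells, where both wild-type and dead βPIX DH raise Cdc42-GTP. The likely explanation is that they occupy myosin II and release endogenous exchange factors that it was inhibiting. Dead Tiam1 DH reduces Tiam1's association with myosin IIB in these cells, so I can't assume it is neutral either, although the Cdc42 rise is established only for βPIX. Labs get differing results, which means checking our own stock.

First, and most important, I'll add GFP alone as a fifth condition. All five will be transfected side by side, with the same plating and harvest times.

Second, I'll measure pulled-down Cdc42 relative to total Cdc42 and compare each construct with GFP across independent transfections. A dead fragment that consistently moves this ratio up or down is not inert.

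Third, I'll look at myosin association. A workable route is to immunoprecipitate endogenous βPIX or Tiam1 with antibodies that bind outside their DH domains, so that I don't collect the fragments too. I'll blot for myosin IIB and the exchange factor and divide the first signal by the second. A value below GFP's would show less association, though it wouldn't prove that freed factors activated Cdc42.

Fourth, I'll measure the area of green cells in every condition. A mutant can serve as a negative control for spreading if it leaves area unchanged, and I'll call it a Cdc42 inhibitor only if Cdc42-GTP drops.

I'm booking time for five conditions and plotting all four fragments against GFP.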